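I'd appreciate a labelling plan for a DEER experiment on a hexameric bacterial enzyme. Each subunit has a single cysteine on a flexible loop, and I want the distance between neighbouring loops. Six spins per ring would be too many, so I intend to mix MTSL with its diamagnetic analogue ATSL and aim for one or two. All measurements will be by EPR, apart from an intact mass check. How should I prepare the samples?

DEER data arise from dipolar coupling between unpaired electrons. Pumping one spin modulates the echo of another at a frequency set by their separation. With three or more spins in a ring, combination frequencies can create false distances, and dilution suppresses these.

ATSL suits that job. It causes trouble as an NMR reference on the mobile arm of the carrier protein mACP9, where it doubles amide peaks and ascorbate-reduced MTSL should be used instead. You need no amide reference spectrum. Your ATSL only has to fill sites and give no EPR signal.

1. Reduce the cysteines with DTT, then remove it thoroughly by desalting. Leave DTT and TCEP out of all later buffers.
2. Premix MTSL and ATSL at 1:3. With random labelling and equal reactivity, the mean number of spins per ring is 6f, where f is the MTSL fraction, so this gives 1.5.
3. Add the mixture at a tenfold molar excess of total label over cysteine. Incubate overnight at a temperature the enzyme tolerates, alongside a portion given MTSL alone.
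4. Remove free label by size exclusion, checking that the protein still elutes as a hexamer.
5. Confirm by intact mass that the subunits are modified. Measure the spin concentration by double integration of a continuous-wave spectrum against a standard, and adjust the label ratio if necessary.
6. Exchange into deuterated buffer, add about 20% deuterated glycerol and flash-freeze in quartz tubes.
7. Record DEER near 50 K, with traces long enough to separate the modulation from the background. Expect shallower modulation from the diluted sample.
8. Fit the distance distributions and compare them, treating features that fade relative to the others on dilution as suspected multispin artefacts.

Go ahead with the ATSL mixture, and take the neighbour distance from the diluted sample.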